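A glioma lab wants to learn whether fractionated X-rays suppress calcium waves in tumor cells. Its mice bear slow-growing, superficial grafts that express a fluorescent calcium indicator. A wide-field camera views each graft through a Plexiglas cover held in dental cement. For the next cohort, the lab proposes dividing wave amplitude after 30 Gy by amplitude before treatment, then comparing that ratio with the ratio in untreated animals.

Start with the light reaching the camera, aF + B, where F is tissue fluorescence, a is window transmission, and B is background. Then

measured ΔF/F = aΔF/(aF₀ + B) = k × true ΔF/F,

where k = aF₀/(aF₀ + B).

With no background, dimming cancels. Otherwise, dimming lowers k, and blur further shrinks local waves. The proposed ratio is therefore

measured ratio = biological ratio × k_after/k_before.

Dividing by the control ratio removes the last factor only if both groups' covers change equally. Yet irradiation can itself degrade a cemented Plexiglas cover. If k fell by a fifth, unchanged waves would appear a fifth smaller, in treated animals alone.

The solution is to keep the cover out of the treatment:

1. Randomize age-matched, grafted mice before fitting covers.
2. Complete irradiation or sham anesthesia.
3. Fit covers in both groups on the same schedule after recovery.
4. Divide treated by control amplitude at matched times, dropping the pretreatment measurement.

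Now k cancels if the optics match. Check reflectance, vessel sharpness, and raw fluorescence, since a shrinking graft also lowers F₀. Support for cover damage is preliminary, and its size and dose threshold are unknown.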